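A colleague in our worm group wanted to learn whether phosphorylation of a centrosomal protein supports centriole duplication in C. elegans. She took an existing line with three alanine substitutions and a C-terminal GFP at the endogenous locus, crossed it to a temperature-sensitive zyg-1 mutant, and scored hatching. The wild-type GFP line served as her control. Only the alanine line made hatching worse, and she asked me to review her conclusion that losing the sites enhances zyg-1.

Her cross shows that the mutant fusion enhances zyg-1, but it leaves the effect of the alanines alone unknown. The control establishes that the normal protein tolerates GFP. It cannot establish that the mutant protein does.

This distinction can decide the direction of the answer. In budding yeast, untagged net1-6cdk suppresses conditional mitotic exit mutants that its tagged version reportedly aggravates. That evidence is limited to one allele and is partly unpublished, so her conclusion may well survive, but it needs a direct test.

I recommended making the three substitutions in wild-type worms by scarless editing, then sequencing the whole gene and confirming its native stop codon. She should cross independent lines to zyg-1 and score hatching beside both single mutants. She needs a temperature at which most zyg-1 embryos hatch, to reveal enhancement, and one at which most fail, to reveal suppression. Including her two GFP lines will show whether the tag changes the outcome. If the versions disagree, her claim about the substitutions should follow the untagged allele.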